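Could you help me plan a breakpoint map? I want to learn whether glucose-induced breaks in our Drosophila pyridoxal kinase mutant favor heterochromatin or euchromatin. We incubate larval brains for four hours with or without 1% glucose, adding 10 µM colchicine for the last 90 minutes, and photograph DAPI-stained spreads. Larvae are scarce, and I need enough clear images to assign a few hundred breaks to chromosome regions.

Mappable spreads accumulate when colchicine destroys spindles and stalls mitosis. With glucose, about two-fifths of this mutant's dividing cells retain spindles, which may cost you images. Supply 1.7 mM tyrosine to all groups for the entire incubation to roughly halve that resistance. Pyridoxal phosphate also improves arrest, but would suppress the breaks you need. Check spindle loss by tubulin staining. Tyrosine appears to leave breakage frequency alone, though evidence is thin, so compare both break frequency and position against glucose-treated mutants without it before building your map.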